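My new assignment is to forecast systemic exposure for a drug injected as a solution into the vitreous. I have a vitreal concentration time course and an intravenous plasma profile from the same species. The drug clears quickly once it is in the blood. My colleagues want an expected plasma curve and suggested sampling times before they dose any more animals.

What do these datasets leave out? I know how fast drug exits the vitreous and how fast the body removes it, but nothing about the interval between. That interval can rival vitreal elimination, turning an expected two-hour peak into one at 10–24 hours, even for a small molecule. Other drugs peak well within one vitreal half-life. With reports pointing both ways, I need to check ours.

So I owe my colleagues two forecasts. In one, vitreal outflow, k1 times the amount remaining, enters plasma immediately. In the other, it fills a transit compartment that drains into plasma with rate constant k2. I'll try k2 equal to k1, then threefold higher and lower.

I'll recommend frequent samples from the first hour to three vitreal half-lives, and sparser ones out to six. When those arrive, I'll estimate k2 while leaving the vitreal and systemic rates at their measured values.

Only curve shape can settle the choice, because total area is dose/clearance either way. A k2 much larger than k1 would let me drop the extra compartment.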